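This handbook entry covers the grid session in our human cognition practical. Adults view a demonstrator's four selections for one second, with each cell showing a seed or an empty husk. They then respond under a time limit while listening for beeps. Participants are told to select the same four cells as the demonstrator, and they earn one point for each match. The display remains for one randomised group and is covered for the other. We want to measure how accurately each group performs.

1. Read the scoring rule before choosing the analysis. When adults are searching for rewards, covering a brief demonstration leads about one in seven to copy it habitually, failures included, and averages make that look like general forgetting. Here the points are for matching the demonstrator. Copying everything is the correct response, so ordinary accuracy averages are suitable.

2. Give both groups the same instructions, viewing time, response deadline and beep task. This leaves the covering of the display as the only planned difference between them.

3. Use the same set of demonstrations in both groups, in shuffled order. Some spatial patterns are easier than others, and pattern difficulty should not favour either condition.

4. Score each trial as the number of demonstrated cells selected, divided by four. A matched husk counts exactly as much as a matched seed, because the participant was asked to select both. Allow only four selections, so that nobody can gain by pressing every cell.

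5. Apply one rule for late responses, fixed beforehand. For this practical, count selections missing at the deadline as unmatched, since discarding slow trials could flatter the group that finds the task harder.

6. Average the trial scores for each participant. People were randomised, and trials from the same person are not independent, so each person supplies one value to the comparison.

7. Keep people who reproduce whole demonstrations in the ordinary analysis, with no separate category. They are simply doing the task well, and splitting them off would only sort participants by their scores.

8. Calculate each group's mean and standard deviation, and subtract the covered mean from the visible mean. Report that difference, with a 95% Welch confidence interval, as the effect of covering the display on reproduction accuracy.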